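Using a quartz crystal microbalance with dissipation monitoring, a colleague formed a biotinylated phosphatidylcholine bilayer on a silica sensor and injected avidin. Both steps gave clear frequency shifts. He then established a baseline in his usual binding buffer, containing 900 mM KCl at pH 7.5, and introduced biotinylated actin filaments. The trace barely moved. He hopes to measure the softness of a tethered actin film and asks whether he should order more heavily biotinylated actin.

The binding buffer is the first thing to change. Concentrated salt is often used on sensors in the expectation that it removes electrostatic adsorption while sparing biotin capture. Here, electrostatics assists the capture itself. Avidin, with a pI near 10, attracts negatively charged actin, and with that attraction screened, filaments can pass over the sensor without engaging a pocket. A flat trace therefore says little about the quality of his actin.

I recommend the following run.

1. Form a fresh bilayer with about 0.1 mol% biotin-PEG lipid, saturate it with avidin and wash out the excess.
2. Equilibrate in 50 mM KCl at pH 7.5 and record a new baseline. This is the change that matters most.
3. Dilute phalloidin-stabilised filaments, biotinylated on one monomer in six, to 10–100 nM actin in that buffer. Handle them with a cut tip and introduce them slowly.
4. Give each injection about ten minutes, repeating until the response levels off. Two to five injections is a reasonable starting expectation.
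5. Wash with five to ten cell volumes at 50 mM KCl.
6. Run a reference sensor whose avidin has been blocked with free biotin. If it also accumulates a substantial film, replace avidin with neutravidin.
7. Exchange into the measurement buffer and check retention. Salt itself shifts the signals, so compare readings taken in identical buffers.
8. Prepare a matching bilayer on glass with fluorescent actin. Fixed lines in TIRF indicate full attachment, whereas dots with waving tails in widefield indicate single tethers.

If loading must take place at 900 mM, he should use neutravidin or native streptavidin. The latter is negatively charged, so salt helps actin approach it.

These recommendations derive from largely qualitative microscopy without specificity controls. A short KCl series on active and blocked sensors will show how well they carry over to his instrument.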